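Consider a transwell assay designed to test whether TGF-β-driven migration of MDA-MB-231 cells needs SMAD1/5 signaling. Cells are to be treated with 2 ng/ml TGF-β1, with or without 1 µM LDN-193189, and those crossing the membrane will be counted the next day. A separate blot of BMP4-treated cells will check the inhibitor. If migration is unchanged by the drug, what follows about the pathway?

The completeness of an inhibitor's effect can depend on the stimulus. In MDA-MB-231 cells, 1 µM LDN-193189 prevents BMP4 from inducing SMAD1/5 phosphorylation but merely weakens induction by TGF-β. Unchanged migration is therefore ambiguous, even beside a blank BMP4 lane: the cells may not need the pathway, or the surviving signal may suffice.

The proper test combines 1 µM LDN-193189 with 0.25 µM of the TGFBR1 inhibitor SB-431542. This treatment abolishes detectable TGF-β-induced phospho-SMAD1/5 with relatively little loss of phospho-SMAD2. The low concentration is essential, as 10 µM SB-431542 eliminates both.

Count migrating cells under vehicle and under the combination, each with and without ligand. Verify the block by blotting companion cultures for both phospho-SMADs after one hour. Next-day lysates cannot serve, because phospho-SMAD1/5 returns to baseline on its own.

Loss of the migratory response, with phospho-SMAD2 retained, supports a requirement for the SMAD1/5 arm. Call that arm dispensable only if TGF-β still stimulates migration with both inhibitors present.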